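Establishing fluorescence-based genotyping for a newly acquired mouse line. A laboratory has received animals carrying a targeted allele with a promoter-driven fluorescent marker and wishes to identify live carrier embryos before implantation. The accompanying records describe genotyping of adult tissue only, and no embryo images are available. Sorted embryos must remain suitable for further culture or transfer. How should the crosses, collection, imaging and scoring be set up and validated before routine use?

Begin with a pilot in which individually imaged embryos are genotyped blind by PCR. Adult genotyping says nothing about early expression, and even nominally ubiquitous promoters such as PGK can be dim or silent at a targeted locus.

1. Confirm the allele. Check the promoter and fluorophore, whether a stop cassette is present, and whether the marker was removed with a floxed selection cassette. A PGK marker in a developmentally regulated gene can stay dim until the embryo transcribes that gene strongly, so look up that stage, disregarding maternal RNA and trace expression. Treat it as a provisional onset for the pilot to test. It may not apply to CAG or safe-harbour insertions.
2. Cross heterozygous males to wild-type females. This gives about 50% carriers with sibling negatives, and avoids maternal reporter, which can make noncarriers glow. Include a wholly wild-type cross, and validate maternal transmission separately if needed.
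3. Collect in M2. If superovulating, give 5 IU PMSG and 5 IU hCG 46 to 48 hours apart. Flush oviducts at E1.5 or E2.5 and culture in individual KSOM drops under oil at 37°C and 5% CO2.
4. Image at the eight-cell, morula and blastocyst stages, continuing to E4.5 if the host gene turns on late. Use a warmed stage, glass-bottomed dishes, phenol red-free medium and a 10x or 20x objective. Keep exposures brief and fixed, avoid UV, and limit time outside the incubator to about ten minutes.
5. Score background-subtracted intensity as positive, negative or uncertain, setting thresholds against stage-matched wild types. Exclude dying embryos, which often autofluoresce.
6. Genotype 60 or more embryos from at least three collections. Lyse each in about 10 µl proteinase K buffer and test for both alleles, with wash-drop blanks. Adopt the earliest stage giving clean separation and, for example, at least 95% agreement. This may be later than the first visible signal. A 50% ratio alone does not validate the calls, but a clear shortfall suggests carriers remain among the dark embryos.
7. Confirm viability in a separate cohort. Compare blastocyst formation and births with unimaged controls, and genotype the pups.

If the signal is weak, try late blastocysts on a more sensitive camera. Failing that, use trophectoderm biopsy with PCR, or transfer unsorted embryos and genotype afterwards. Where homozygous males are viable and fertile, their offspring are all carriers and sorting is unnecessary. Brightness should not be trusted to distinguish heterozygotes from homozygotes.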